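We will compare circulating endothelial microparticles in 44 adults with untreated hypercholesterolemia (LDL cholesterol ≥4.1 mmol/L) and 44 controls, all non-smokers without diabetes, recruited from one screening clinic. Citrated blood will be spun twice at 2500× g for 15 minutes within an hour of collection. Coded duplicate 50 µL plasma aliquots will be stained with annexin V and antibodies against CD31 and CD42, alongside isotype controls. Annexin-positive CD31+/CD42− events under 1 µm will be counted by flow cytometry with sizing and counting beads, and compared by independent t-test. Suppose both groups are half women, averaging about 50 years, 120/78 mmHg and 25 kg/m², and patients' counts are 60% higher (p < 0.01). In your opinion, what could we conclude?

The detail that stands out is that the groups differ in plasma lipoproteins by design. Lipoproteins survive two spins at 2500× g and greatly outnumber microparticles, so could the cytometer simply be counting the patients' extra lipid?

For that to explain a 60% excess, the extra particles would have to be detected and also pass the staining criteria. LDL particles are roughly 20 to 25 nm across, far too small to register individually on a conventional cytometer. Chylomicrons and large VLDL can produce scatter events, but these patients were selected for LDL cholesterol, which mainly reflects the small particles. Even a lipoprotein that bound some annexin V would also have to stain for CD31, which lipoproteins do not normally carry, and appreciable nonspecific antibody binding should show up in the isotype controls. Lipoproteins are therefore an unlikely explanation for the difference.

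The rest of the design supports the comparison. Prompt double centrifugation limits platelet carryover and vesicle release after collection, while the CD42 gate excludes most platelet-derived events. Counting beads put samples on a common scale, and coding guards against biased gating. The groups come from one clinic, exclude smoking and diabetes, and are alike in age, sex, blood pressure and body mass index. With 44 people per group and duplicates averaged for each person, a t-test is reasonable.

I would conclude that adults with untreated hypercholesterolemia have about 60% more circulating endothelial microparticles, defined as annexin-positive CD31+/CD42− events, than comparable controls. Report that estimate with its confidence interval. The finding is consistent with greater endothelial activation or apoptosis in these patients. Because the study is cross-sectional, it establishes an association, and leaves open whether LDL itself causes the increase.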